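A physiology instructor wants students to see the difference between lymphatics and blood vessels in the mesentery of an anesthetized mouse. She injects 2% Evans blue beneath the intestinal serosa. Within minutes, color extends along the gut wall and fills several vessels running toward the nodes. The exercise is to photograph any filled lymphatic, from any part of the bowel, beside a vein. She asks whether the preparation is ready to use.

A tracer colors every lymphatic it enters, including those reached by spreading sideways. Wider spread therefore reveals more vessels while obscuring where their contents began. That matters when assigning one gut segment to its node, which calls for 10 µl of Chinese calligraphy ink. It stays local and drains within seconds, whereas 2% blue dyes spread and India ink and graphite show no drainage.

Here any lymphatic will do, so the segment of origin never enters the answer. She should keep the Evans blue and have the students take their photographs.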